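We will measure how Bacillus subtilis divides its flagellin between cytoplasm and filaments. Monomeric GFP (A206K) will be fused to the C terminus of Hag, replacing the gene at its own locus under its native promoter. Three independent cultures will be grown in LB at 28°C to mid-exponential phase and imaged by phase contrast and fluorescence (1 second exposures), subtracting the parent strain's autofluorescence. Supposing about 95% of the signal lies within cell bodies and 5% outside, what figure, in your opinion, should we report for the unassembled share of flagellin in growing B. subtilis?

The measurement depends on Hag–GFP being exported and assembled like native Hag. Flagellin travels largely unfolded through a channel about 2 nm wide, whereas folded GFP is a very stable barrel roughly 2.5 to 3 nm across. The tag also adjoins the C-terminal segment that binds the export chaperone FliS and later packs into the filament's innermost core. Even a fusion that was unfolded and exported would have no room for GFP at that position. The A206K substitution prevents dimerisation but solves neither problem.

To spoil the estimate, the tag would only need to slow assembly appreciably, and here a nearly complete block is likely. Because the fusion replaces the only hag gene, the cells will probably build hooks and basal bodies, lack normal filaments and be nonmotile. Fluorescence would then lie inside them whatever the normal distribution might be. The outside 5% could readily be blurred light or material from lysed cells, and subtracting autofluorescence would not expose the failure.

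The native distribution probably runs the other way. As a rough estimate, 10 to 20 filaments of 10,000 to 20,000 subunits each contain a few hundred thousand molecules. A 95% unassembled share would require several million more in the cytoplasm, comparable to the cell's entire protein complement, although FliW–CsrA feedback normally restricts that pool.

No figure for native unassembled flagellin should therefore be reported from this experiment. The 95% most likely describes retention of an assembly-defective fusion, which a motility test and flagellar stain against the parent would confirm. The share is better measured in untagged cells by quantitative anti-Hag immunoblotting of sheared filaments, cell bodies and culture medium. A functional surface-cysteine Hag variant labelled with a maleimide dye can show how completely shearing removes filaments, so that residual stubs are not counted as cytoplasmic.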